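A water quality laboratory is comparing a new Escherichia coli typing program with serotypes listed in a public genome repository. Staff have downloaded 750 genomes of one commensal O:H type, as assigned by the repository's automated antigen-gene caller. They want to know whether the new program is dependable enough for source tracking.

A computed serotype belongs to a particular run as well as to a genome. Disagreement with the repository therefore combines the newcomer's mistakes with irreproducible labels, which may dominate. To separate them, rerun the repository's caller locally and calculate all three pairwise agreement fractions. This reasoning comes from Salmonella, so the size here needs measuring.

Close relatives can also carry different antigens, so a name inferred from core genome neighbours cannot arbitrate. For recurring conflicts, build an antigen-locus tree with verified references, cluster the genomes, and rename only where both back the local result.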